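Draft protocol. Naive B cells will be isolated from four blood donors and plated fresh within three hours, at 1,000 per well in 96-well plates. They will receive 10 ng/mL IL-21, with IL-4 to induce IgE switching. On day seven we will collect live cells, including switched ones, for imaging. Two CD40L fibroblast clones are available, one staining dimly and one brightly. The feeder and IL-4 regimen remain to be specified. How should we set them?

Comments. Damage from freezing would ordinarily be the first concern, but these cells go in fresh. The harder matter is that two open settings act on the same cells. When one input alters the effect of another, choosing each for its individual potency can land you in the worst combination.

Here the tempting choices are bright feeders for growth and generous IL-4 for switching. Together they are likely to leave fewer live cells on day seven, which could be mistaken for natural fragility of naive cells. The reason is unsettled, though pressure to divide may conflict with repair of the DNA breaks made during switching.

In this system IL-4 can cost viability and yield at just 1 ng/mL, and high CD40L deepens the loss. You would omit it for expansion alone, but since you need IgE, proceed as follows.

1. Start with the dim clone at about 4,000 cells per well. Feeder number is separate from expression per cell, and using only 1,000 can cost over half the yield.
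2. Titrate IL-4 upward from 0.1 ng/mL, with a zero control.
3. Give IL-4 at seeding only, and replenish just IL-21 at medium changes.
4. Compare both clones with and without IL-4 in replicate wells from each donor, since the evidence for this ranking is narrow.
5. On day seven, measure live counts, viability and IgE switching, and adopt the lowest dose that supplies enough switched cells.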